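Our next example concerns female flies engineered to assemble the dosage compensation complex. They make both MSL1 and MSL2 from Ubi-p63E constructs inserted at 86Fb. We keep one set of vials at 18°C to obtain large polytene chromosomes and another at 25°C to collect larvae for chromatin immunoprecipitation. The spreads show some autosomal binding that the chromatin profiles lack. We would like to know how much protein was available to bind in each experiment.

You might predict equal amounts from a constitutive promoter, or less in the cold if you know GAL4/UAS. Here you should provisionally predict more at 18°C. Those autosomal bands could therefore reflect a larger supply of both proteins. Support comes from just one genotype and site, and the magnitude is unsettled, so measure it. Immunoblot matched larvae from independent rearings alongside a twofold dilution series, and take the cool-to-warm ratio of loading-normalized signals. Then, most importantly, repeat the spreads at 25°C before interpreting the disagreement between the methods.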